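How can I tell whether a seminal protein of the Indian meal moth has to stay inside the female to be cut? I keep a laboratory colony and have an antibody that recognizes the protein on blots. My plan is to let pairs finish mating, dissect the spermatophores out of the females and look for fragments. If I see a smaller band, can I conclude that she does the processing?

**Best answer:** No. A dissected spermatophore has formed against her tissues and secretions, so either sex could be responsible.

There is an alternative in laboratory *Spodoptera exigua*. When the female is removed five minutes into copulation, the male completes his spermatophore outside her. His seminal protein PBP4 is still cleaved in it, probably by a protease of his own. Whether the method carries over to your moth isn't established, so begin with a pilot.

Time five minutes from the start of coupling and gently remove the female. Keep the male alive and watch whether he finishes a spermatophore, allowing spare pairs. If he does, collect it and blot it beside virgin male accessory glands, which show the protein before transfer. Include spermatophores from natural matings, freezing both kinds at the same interval after coupling begins, once both are finished, and extracting them identically.

Fragments in the external sample that are absent from the glands would show that cleavage doesn't need her continued presence. Run the pilot first, and adopt the method if your males complete their spermatophores.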